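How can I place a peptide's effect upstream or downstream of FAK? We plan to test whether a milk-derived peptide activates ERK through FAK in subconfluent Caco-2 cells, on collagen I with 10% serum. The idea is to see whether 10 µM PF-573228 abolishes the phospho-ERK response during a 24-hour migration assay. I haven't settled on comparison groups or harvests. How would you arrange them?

A blocking experiment like this assumes that the blocker only subtracts. When its target sits in a web of opposing controls, however, a blocker can generate the very signal it was meant to remove. What it adds can then conceal what it takes away.

Your inhibitor might eliminate the peptide's contribution while raising phospho-ERK on its own. The band would stay strong, and you would wrongly call the peptide FAK-independent.

In cultures like yours, PF-573228 alone can push phospho-ERK above baseline within an hour, reaching about double after a day, even though FAK phosphorylation and migration are reduced. Loss of feedback and off-target activity are both possible. Not every lab or cell line gives a rise, so find out whether yours does.

Use four groups: vehicle, peptide, inhibitor, and both together. Harvest each at about one hour and at 24 hours, measure phospho/total for both kinases, and confirm inhibition with FAK-pY397. Compare the peptide's effect over inhibitor alone with its effect over vehicle. If the inhibitor itself elevates ERK, repeat with a dose series and FAK knockdown before ordering the pathway.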